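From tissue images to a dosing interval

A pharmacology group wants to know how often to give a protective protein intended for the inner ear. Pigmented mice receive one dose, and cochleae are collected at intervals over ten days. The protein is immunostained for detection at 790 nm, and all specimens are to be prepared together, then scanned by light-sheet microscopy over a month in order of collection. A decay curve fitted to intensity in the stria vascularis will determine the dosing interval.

A decay fit assumes that background is the same at every point. Storing the whole series in dibenzyl ether breaks this assumption, even with a perfectly stable dye. From one to two weeks onward, the stria builds up unrelated fluorescence at 790 nm, and also at 647 nm, sometimes exceeding the label. Late specimens would then suggest lingering protein, and doses would be spaced too widely. Shuffling the scans would only turn this trend into scatter on a raised baseline.

The curve must therefore be protected at the bench. Divide the series into sessions containing a mixture of collection times. Start each session's dehydration roughly three days beforehand, and finish scanning within a week of clearing. Where a single preparation is essential, clear in ethyl cinnamate, which is stable for several weeks, after verifying that weak staining is visible through the retained pigment. Incubate without rocking to preserve the organ of Corti.

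Evidence for these limits is qualitative and confined to one strain. Fit the curve only after matched controls without primary antibody show flat strial intensity across storage times.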